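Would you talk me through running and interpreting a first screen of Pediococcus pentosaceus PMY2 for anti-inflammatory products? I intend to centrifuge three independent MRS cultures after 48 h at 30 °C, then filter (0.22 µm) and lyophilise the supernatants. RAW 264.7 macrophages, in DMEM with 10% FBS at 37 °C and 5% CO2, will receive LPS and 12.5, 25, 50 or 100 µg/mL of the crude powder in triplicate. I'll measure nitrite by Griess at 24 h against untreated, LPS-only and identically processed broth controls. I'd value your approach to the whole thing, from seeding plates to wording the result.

Let's draw spent broth beside fresh broth and ask what fails to cancel. Fermentation replaces glucose with lactic acid, which can dampen macrophage responses. However, MRS contains roughly 50 mg/mL solids, so our top dose equals about 0.2% supernatant. That adds roughly 0.2 to 0.4 mM lactate, against the several millimolar or more generally needed for suppression. DMEM's bicarbonate easily buffers it, so acid is an unlikely explanation.

Next, could treated wells simply contain fewer living cells? A 30% nitrite drop would need a broadly comparable cell loss. That is unlikely at this dilution, but Griess cannot distinguish it, so we'll check viability on the remaining cells.

We can therefore run the screen as designed. We seed about 50,000 cells per well in 96-well plates and leave them overnight. We dissolve each culture's powder in medium, add the four doses alongside matching broth doses, and add LPS an hour later at, say, 100 ng/mL. At 24 hours, we mix equal volumes of supernatant and Griess reagent and read at 540 nm against nitrite standards in the same medium. After confirming strong LPS induction, we average wells within each culture and express nitrite relative to LPS alone, comparing each dose with its broth control. If we see a dose-dependent fall beyond broth with viability preserved, we write: "Crude PMY2 cell-free supernatant reduced LPS-induced nitrite accumulation in RAW 264.7 cells by X% at Y µg/mL relative to processed MRS." That supports follow-up for anti-inflammatory products, with the active component still unidentified.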